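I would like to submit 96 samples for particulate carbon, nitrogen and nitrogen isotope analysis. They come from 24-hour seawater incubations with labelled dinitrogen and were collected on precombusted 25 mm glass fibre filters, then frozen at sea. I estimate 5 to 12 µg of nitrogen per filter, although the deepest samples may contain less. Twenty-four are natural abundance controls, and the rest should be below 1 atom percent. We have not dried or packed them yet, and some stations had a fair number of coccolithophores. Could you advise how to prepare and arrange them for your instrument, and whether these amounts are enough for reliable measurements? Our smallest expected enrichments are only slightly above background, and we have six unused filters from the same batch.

At 5 to 12 µg of nitrogen, your samples are marginal for small enrichments. Routine analysis generally needs about 20 µg or more, so request a low-nitrogen run and confirm its precision before packing everything.

1. Dry the filters at 50 to 60 °C for 24 hours.
2. Remove coccolith carbonate by fuming over concentrated hydrochloric acid for 12 to 24 hours in a glass desiccator in a hood, then redry. This gives organic carbon, so omit it if you want total carbon. Treat controls and blanks identically, since acid can shift nitrogen isotope values.
3. Pellet each whole filter in tin after fuming, using silver instead if capsules will meet acid. Pack controls first, with separate clean tools.
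4. Load 96-well plates, keeping controls separate and ordering labelled samples by expected enrichment. Ship them dry and well sealed, with a map listing volumes filtered and expected nitrogen.
5. Include all six unused filters as blanks.

Run a few expendable controls first, alongside standards spanning roughly 2 to 15 µg of nitrogen, to establish blank and size corrections. Count enrichment as detectable only above three standard deviations of comparable controls.

If the deepest samples are too small, combine replicates where capsule size allows, or report them as below quantification. For very small amounts, persulfate oxidation with the denitrifier method is more sensitive, but gives no carbon value.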